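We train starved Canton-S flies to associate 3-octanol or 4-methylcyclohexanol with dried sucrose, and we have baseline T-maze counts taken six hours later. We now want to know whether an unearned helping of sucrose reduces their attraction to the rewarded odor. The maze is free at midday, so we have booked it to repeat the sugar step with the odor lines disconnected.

Start from what the counts represent. With R flies choosing the rewarded odor and U choosing the other, the index is (R − U)/(R + U). Averaging two reciprocally trained sets cancels odor bias and gives one replicate.

Control minus re-exposed scores therefore measures the effect of sugar in the place where it was served. Sucrose in maze tubes leaves learned approach intact, whereas sucrose in housing vials weakens it. Your midday session could thus give a difference near zero for a perfectly susceptible memory. Novel odors also protect the memory.

It follows that you should serve the sugar in housing-type 1% agar vials without added odor. Three hours after training, give five minutes on dried sucrose paper, with plain paper for parallel controls. Return both groups to sugar-free vials and test at six hours, collecting at least ten replicates each.

Feeding could also reduce hunger, so include five minutes on ordinary food, which should leave scores unchanged.

Why vials work is unknown. They work even after vial training, so a change of context cannot explain it.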